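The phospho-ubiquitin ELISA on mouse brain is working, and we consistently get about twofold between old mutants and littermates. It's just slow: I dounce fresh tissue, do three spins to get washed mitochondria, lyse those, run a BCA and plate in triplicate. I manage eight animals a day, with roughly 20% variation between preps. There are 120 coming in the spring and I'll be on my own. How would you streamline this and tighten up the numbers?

I'd drop the mitochondrial isolation and assay whole lysate from frozen brain. Phospho-ubiquitin is measurable that way, and the spins probably contribute much of your variation.

Snap freeze the same region from each animal, keeping dissection time consistent. Bead mill batches of 24 in ten volumes of cold, ELISA-compatible detergent lysis buffer with protease and phosphatase inhibitors and 10 mM N-ethylmaleimide. Clear once at 16,000 g for 15 minutes, run a plate BCA, and freeze single-use aliquots at one concentration. Duplicates should suffice, putting all 120 on four plates.

Before spring, compare methods using opposite hemispheres from about six animals per genotype. Check that the twofold difference holds, the lower group sits comfortably above background, and dilutions read linearly. A larger difference in lysate needn't be an error, since isolation can lose the damaged mitochondria that carry the mark, though that may not apply in mouse brain. If the signal is too weak, load more protein, or fall back on a crude, unwashed membrane pellet, provided it preserves the genotype difference.

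For the real run, balance genotypes across batches and plates, use one reagent lot, and put a pooled reference lysate on every plate to track drift.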